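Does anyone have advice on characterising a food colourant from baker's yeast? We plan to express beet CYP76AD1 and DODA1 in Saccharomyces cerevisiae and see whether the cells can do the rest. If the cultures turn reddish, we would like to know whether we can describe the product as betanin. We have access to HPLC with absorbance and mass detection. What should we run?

Run your extract beside two standards, betanin and gomphrenin I, and compare retention times. These isomers both give m/z 551.1 and absorb maximally at 538 nm, so those readings alone cannot justify the name.

The mix-up is known in Nicotiana benthamiana leaves, where transient expression of your two genes without an added glucosyltransferase gives a little betacyanin that is mainly gomphrenin I. That makes it a risk to check in yeast, which may produce either glucoside or neither.

Use an RP18 column at 0.6 ml/min with a gradient of 2–22% acetonitrile in 0.1% formic acid lasting 20 minutes. Inject each standard separately, then a mixture to confirm that they resolve. Follow with your extract, and require retention time, mass and absorbance all to agree with a standard.

Since betanin is your goal, also try a strain expressing the 5-O-glucosyltransferase Db5GT. The complete pathway with that enzyme gives mainly betanin in N. benthamiana leaves and tomato fruit. Test both strains the same way, and use the name betanin only for a peak that matches its standard.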